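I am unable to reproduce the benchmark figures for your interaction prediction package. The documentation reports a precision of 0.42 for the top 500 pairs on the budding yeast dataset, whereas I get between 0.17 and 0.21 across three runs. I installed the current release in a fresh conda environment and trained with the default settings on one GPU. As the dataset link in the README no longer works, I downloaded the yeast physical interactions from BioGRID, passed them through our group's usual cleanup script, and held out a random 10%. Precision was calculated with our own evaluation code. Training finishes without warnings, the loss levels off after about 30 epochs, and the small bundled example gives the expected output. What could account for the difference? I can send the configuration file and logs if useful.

The likeliest cause is a difference in which pairs are included and scored, since the working example and consistent runs argue against an installation problem.

First, check whether your cleanup script removes self-interactions. Homodimers are often easy to predict and can fill the top of a ranking, so if they are missing from your test set but remain candidates, each counts as a false positive. Count the self-pairs in your top 500, then evaluate with them retained in both data and predictions, and excluded from both. If retaining them restores about 0.42, our figure depends on homodimers, and the excluded version is the better guide to finding new partners.

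Second, make sure your evaluation removes training pairs before taking the top 500, and treats A-B and B-A as one pair. Otherwise, correctly ranked known interactions count as errors. Neither check needs retraining to spot the problem.

Third, BioGRID's physical set mixes binary and co-complex evidence and changes between releases. Try binary evidence alone, and note that precision at 500 also falls as the held-out set shrinks, so the figures are only comparable on matching data and splits.

Sorry about the broken link. If the gap remains, please send the cleanup script, evaluation code, top 500 pairs and BioGRID version with your configuration, so we can compare them with the benchmark setup.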